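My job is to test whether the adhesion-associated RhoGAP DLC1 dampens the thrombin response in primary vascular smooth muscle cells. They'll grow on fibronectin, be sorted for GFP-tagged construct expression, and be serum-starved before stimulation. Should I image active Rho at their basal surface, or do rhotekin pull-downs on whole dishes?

Poor transfection is the obvious worry, but sorting takes care of it.

What bothers me is getting one figure for regions that may behave differently, since the unaffected ones water down the affected one. The Canadian FRAX calculator similarly understates fracture risk after several old breaks, by lumping those patients with everyone who has had one. My lysate would lump basal Rho with all the rest, and I might wrongly write DLC1 off.

I'll image. In primary endothelium, DLC1 can block thrombin's activation of basal Rho with no drop in total RhoA-GTP, though I can only suspect this of muscle. I'll follow the relocation sensor dT-2xrGBD by TIRF microscopy, which isolates the basal plane, every 10 seconds from 3 minutes before thrombin until 12 after. I'll track footprints because these cells contract, and divide by each cell's baseline. Inhibition should flatten the wild-type trace while GFP and catalytically dead controls rise.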